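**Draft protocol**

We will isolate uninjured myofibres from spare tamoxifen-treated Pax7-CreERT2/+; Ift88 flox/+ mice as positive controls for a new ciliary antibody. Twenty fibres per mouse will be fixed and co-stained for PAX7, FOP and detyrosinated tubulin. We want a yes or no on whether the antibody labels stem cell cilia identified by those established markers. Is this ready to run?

**Comments**

These controls carry a manipulation of their own, which can drag a baseline towards the treatment, as when the supposedly inactive compound PIR3.5 kills more of certain leukaemia cells than its partner inhibitor. Indeed, deleting one Ift88 allele can reduce ciliation and regeneration, so heterozygous controls make knockout effects look smaller.

That error requires a difference measured against the control. Here you only ask whether independently identified cilia take up a stain. Heterozygotes may have fewer, but still have them, and their frequency never enters the answer. Proceed with these mice.

1. Fix and stain as drafted.
2. Find PAX7-positive cells with a detyrosinated tubulin shaft extending from a FOP-positive base.
3. Record whether the new antibody labels those shafts.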